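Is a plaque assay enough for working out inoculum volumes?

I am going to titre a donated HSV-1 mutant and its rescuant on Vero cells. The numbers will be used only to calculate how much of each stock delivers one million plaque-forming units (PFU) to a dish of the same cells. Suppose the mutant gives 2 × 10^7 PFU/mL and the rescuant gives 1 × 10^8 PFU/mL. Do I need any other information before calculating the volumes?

No, the titres are all you need. Divide the dose you want by each stock's titre. With your supposed values, one million PFU is 50 µL of the mutant or 10 µL of the rescuant.

Pairs like yours do need more scrutiny when someone wants to attribute a difference to the engineered gene. A mutant and its supplied rescuant can be correct at that gene while differing by about a dozen protein-altering mutations elsewhere. A claim about gene function therefore calls for whole-genome sequences showing that the working stocks otherwise match, or confirmation from independent mutants.

You, however, are using the numbers only to set doses. A titre measures how many plaque-forming units a millilitre of that stock delivers on those cells. It holds whether the fivefold gap comes from the edit, other mutations or a better harvest, and no genome comparison would change the arithmetic.

Count replicate wells with well-separated plaques, divide the mean count by the product of the dilution and the volume plated, and pipette the doses that those titres give.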